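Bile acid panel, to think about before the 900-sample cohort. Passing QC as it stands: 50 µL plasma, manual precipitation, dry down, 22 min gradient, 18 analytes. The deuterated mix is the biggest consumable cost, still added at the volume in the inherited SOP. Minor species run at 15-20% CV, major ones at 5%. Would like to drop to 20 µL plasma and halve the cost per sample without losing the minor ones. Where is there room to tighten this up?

Start with the deuterated mix. Scaling it to 20 µL plasma saves 60% at the same ratio. Try a further twofold dilution, keeping internal standard area repeatability near 5%.

Protect the minor species, which are probably signal-limited, by putting 2.5 times more of the extract on column. Precipitate with 80 µL in 96-well plates, dry, reconstitute in about 40 µL of 40% methanol, and adjust the injection. Schedule the MRMs, giving minor species longer dwell times and 12 to 15 points per peak.

If instrument time is charged, trim washing and equilibration first, preserving isomer separation.

Compare both methods on six low-pool replicates and 20 samples. If minor CVs exceed 20%, use 30 µL. Buy one standard lot for the whole cohort.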